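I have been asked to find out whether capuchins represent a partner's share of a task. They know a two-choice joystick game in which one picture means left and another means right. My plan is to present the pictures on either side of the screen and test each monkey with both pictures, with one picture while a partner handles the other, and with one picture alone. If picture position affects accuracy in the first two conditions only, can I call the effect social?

Everything rests on the solo condition, where I need the monkey to sit out half the trials. Capuchins with only two-choice training respond on nearly all of them. That scores 50% on compatible and incompatible trials alike, forcing a zero difference. After go/no-go training, they show a compatibility effect with no partner present.

Results differ between labs, so I'll tabulate our own absolute accuracy and go and no-go response rates. Any monkey that responds clearly more on go trials can be analysed directly.

For the rest, I'll use central pictures, giving 20 forced trials and then 40-trial blocks. Correct responses and correct withholding earn a pellet, and errors bring a 5 s timeout. I'll stretch the response window from 1 s to 5 s, advancing after two consecutive blocks at 80% or better.

Given their history, I expect both response rates to start near 100%. I'll book time for training and a solo retest, and interpret the joint effect only once they withhold selectively at test.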